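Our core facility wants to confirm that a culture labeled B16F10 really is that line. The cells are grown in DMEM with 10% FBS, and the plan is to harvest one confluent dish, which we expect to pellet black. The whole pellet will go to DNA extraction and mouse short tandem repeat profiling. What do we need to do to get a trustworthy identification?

Compare the DNA from this dish with an authenticated B16F10 reference profile, using the same mouse markers. That comparison decides the answer, and the rest of the procedure follows from how a profile is made.

Each peak in a profile comes from amplifying a repeated stretch of DNA and measuring its length. Cells inherit those lengths, and making pigment does not alter them. Pale and black cells from the same culture therefore carry the same identifying alleles.

Color does matter when the cells must form a tumor. In at least one B16F10 stock injected into the skin of C57BL/6 mice, black pellets give smaller day 12 tumors than gray to white ones. For that work, you harvest before cultures pass 80% confluence and try a new vial if they darken. Here the entire pellet goes into a DNA extraction, so no cell has to grow again. A new thaw would cost time and would test a different culture from the one in question.

Proceed in the ordinary way:

1. Harvest the dish, wash the cells in PBS, and label the pellet with its source and passage number.
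2. Purify genomic DNA with a standard kit and complete all the washes, since carried-over material, including melanin, can inhibit PCR.
3. Measure the DNA and dilute it to the input that the assay specifies.
4. Amplify the mouse marker panel alongside a positive control and a no-template control.
5. Size the products, call the alleles, and look for extra peaks that could indicate a mixture.
6. Score the match to the reference by the testing service's criteria, remembering that related B16 sublines can be hard to tell apart.

The result depends on repeat lengths that the dark cells still carry. Harvest the confluent dish as planned and submit its DNA.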